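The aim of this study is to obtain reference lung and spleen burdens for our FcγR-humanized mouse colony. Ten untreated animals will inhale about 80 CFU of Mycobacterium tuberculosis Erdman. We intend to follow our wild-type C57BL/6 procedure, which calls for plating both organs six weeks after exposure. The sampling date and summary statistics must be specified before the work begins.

Sampling will follow the wild-type procedure. Borrowing a date needs care when it falls at two weeks, because untreated humanized mice then hold fewer lung bacteria than C57BL/6 mice. That difference closes by week four, however, and our harvest is at week six, when burdens in the two strains do not differ.

For each organ, we will convert colony counts to whole-organ CFU using the dilution and the fraction plated, then report the mean and standard deviation of the log10 values. All ten animals will be harvested on day 42.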